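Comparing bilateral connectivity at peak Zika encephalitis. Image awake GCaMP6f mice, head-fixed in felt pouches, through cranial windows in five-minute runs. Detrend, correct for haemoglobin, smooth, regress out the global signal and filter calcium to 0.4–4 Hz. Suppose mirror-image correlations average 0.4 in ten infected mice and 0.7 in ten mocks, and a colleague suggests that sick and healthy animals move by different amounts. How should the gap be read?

Movement could affect these correlations in two ways. The first is optical: shifts of the brain or window could add a shared signal that inflates correlations in active mocks, or unshared noise that lowers them in infected mice. The required size can be roughly estimated. Raising a true correlation of 0.4 to 0.7 takes a perfectly bilateral artefact with as much variance as the entire underlying signal. Lowering 0.7 to 0.4 takes independent noise with about three quarters of that variance.

Either would have to survive the preparation and processing. Head fixation limits displacement, the pouch limits struggling, and smoothing reduces the effect of small shifts at vessel edges. Haemoglobin correction and global signal regression remove much of the shared intensity change, while filtering removes slow drift. Some motion will remain within 0.4–4 Hz, but GCaMP signals are strong there, and occasional fidgeting is unlikely to rival them across five-minute runs. Sick mice also probably move less, so they should have less of the noise that lowers correlations.

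The second route is neural, since movement and arousal change real cortical activity. More active mocks could have extra bilateral sensorimotor activity. However, global regression removes much of the widespread component, and mirror-image correlations are normally strong during quiet rest too. Drowsiness tends to bring bilaterally synchronous slow activity, so simple stillness is a poor explanation for a fall to 0.4. Behaviour could shift the estimate modestly, but is unlikely to create the whole gap.

The gap is best read as a real, substantial reduction in bilateral functional connectivity during acute Zika encephalitis. Recomputing it from quiet periods in the existing recordings would address the colleague's point, and most of the difference should remain. The result describes weaker coordination between hemispheres, without establishing structural disconnection or lasting damage.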